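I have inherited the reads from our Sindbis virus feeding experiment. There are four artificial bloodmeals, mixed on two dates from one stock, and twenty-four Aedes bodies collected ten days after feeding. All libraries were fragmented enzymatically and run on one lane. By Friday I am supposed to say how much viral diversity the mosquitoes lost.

Any loss I report depends on the meals being an honest baseline. Blood may oxidize guanine, which then pairs with adenine during copying and yields false G>U calls. That could inflate input diversity several-fold. Neither the shared lane nor enzymatic fragmentation protects me from damage that happened earlier.

So my first figure will compare all twelve substitution types across both meal batches and the bodies. I'll match depth, retain rare calls and work in genome orientation, keeping G>U apart from C>A. Each X>Y rate is the number of Y bases at consensus X sites divided by total depth there.

If the spectra agree, I won't filter. If one date's meals alone carry extra, scattered, rare G>U, I'll use the other date's meals. If both do, I'll ask to sequence the stock. Failing that, I'll exclude G>U in the affected frequency range from meals and bodies alike, marking those calls uncertain.

Then I'll see whether the loss holds with and without G>U. Oxidation is an inference from limited evidence, so my own spectra must justify any correction.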